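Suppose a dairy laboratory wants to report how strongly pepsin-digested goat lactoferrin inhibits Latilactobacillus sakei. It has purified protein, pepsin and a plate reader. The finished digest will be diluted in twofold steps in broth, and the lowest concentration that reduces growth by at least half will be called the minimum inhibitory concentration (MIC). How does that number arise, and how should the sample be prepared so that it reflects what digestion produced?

Stop the pepsin by raising the pH to 8.0, leaving out the customary 15 minutes at 80 °C. The reason follows from what the wells measure.

Let C be the concentration of starting protein, a the activity generated per unit of that protein, and f the fraction of activity surviving the stop. In a simple model, inhibition occurs when C × a × f reaches a threshold T. Therefore MIC = T / (a × f).

The plate reveals only the product a × f, so a potent digest that was damaged looks just like a weak one. Replication cannot separate the two, because replicates share f. Assuming that f equals one because lactoferricin survives heating confuses one peptide with the mixture, whose activity may rest on larger fragments or peptides acting together.

Two halves of one digest share a and T, which cancel to give R = MIC(heated) / MIC(unheated) = f(unheated) / f(heated). R can be around twenty. That size rests on thin evidence and may differ for goat protein, so it must be measured.

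1. Incubate 5% (w/v) lactoferrin for four hours at pH 3.0 and 37 °C, with pepsin at 3% of the protein mass.
2. Divide the digest. Slowly stir 1 M NaOH into one half until it remains at pH 8.0. Heat the other at 80 °C for 15 minutes, cool it, and match the pH and salt.
3. Check digestion by SDS-PAGE, since surviving lactoferrin contributes activity.
4. Freeze-dry both halves without fractionating them.
5. Read both MICs as starting protein at the same endpoint, alongside undigested lactoferrin and an enzyme blank of equal salt content.
6. Calculate R for independent digests. A value of two is only one dilution step and counts as noise, whereas repeated values of four or more suggest real loss.

Report the unheated MIC as the digest's potency against this strain in broth. Other organisms and foods need their own measurements.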